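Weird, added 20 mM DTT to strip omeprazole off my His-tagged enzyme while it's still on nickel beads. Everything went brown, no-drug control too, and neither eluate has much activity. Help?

The brown colour is DTT reacting with the nickel, which is why your control did it too. Released nickel has probably inhibited or aggregated the enzyme.

Next time, wash away free drug, elute with 250 mM imidazole without DTT, add 1 mM EDTA and desalt. Then give it 5 to 10 mM DTT for 30 minutes at room temperature, around pH 7.5. If it must stay on the beads, use fresh resin and 1 to 2 mM neutralised TCEP. Assay the no-drug control before and after to check it tolerates the treatment.

Reduction should cleave the disulfide from acid-activated omeprazole, but unactivated drug at neutral pH can form a resistant adduct, probably a thioether. If activity and free thiols (Ellman's in SDS, after desalting) stay below the control's, use fresh enzyme and try acid-activated drug.

Today's eluates may be partly recoverable: spin, add 2 mM EDTA, desalt and reduce again. If yours is a metalloenzyme, skip EDTA throughout or restore its metal afterwards.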